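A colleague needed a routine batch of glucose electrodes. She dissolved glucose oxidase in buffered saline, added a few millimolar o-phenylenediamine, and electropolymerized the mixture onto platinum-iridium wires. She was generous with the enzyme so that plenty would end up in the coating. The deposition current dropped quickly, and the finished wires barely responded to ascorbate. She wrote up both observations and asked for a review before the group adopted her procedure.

Her checks show that the film sealed, but neither shows that it contains working enzyme. Active loading can depend strongly on monomer concentration, and a large excess of enzyme does not reliably compensate. Around 10 mM, sensitivity can be some fifty times lower than at 300 mM, with almost identical ascorbate blocking. The speed of the current drop does not even predict blocking.

The most important revision is to start at 300 mM monomer, near saturation. She can also reduce the enzyme to 1 mg/mL, which should then perform about as well as 5 mg/mL. Deposition should run for 15 minutes at +0.7 V versus saturated calomel. Distilled water without added electrolyte is worth trying, since it can cut relative interference to roughly a third, although sealing takes minutes. Any later monomer dilution should proceed in steps beside undiluted controls.

She should then assess several electrodes per recipe.

1. Calibrate glucose toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is approximately Jmax/KM. A small Jmax suggests scarce active enzyme, and a large KM suggests restricted access.
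2. Divide each glucose slope by that electrode's hydrogen peroxide slope. About 2% is good. A much smaller ratio with a normal peroxide response implicates the enzyme.
3. Divide coated by bare ascorbate current at 1 mM, looking for 0.1–0.3%. Repeat at lower concentrations, where the nonlinear response can reorder the recipes.
4. Adopt the recipe with the smallest ascorbate-to-glucose current ratio, at 1 mM each or at sample concentrations.

The evidence for concentrated monomer is narrow, and findings elsewhere are mixed, so she should run her original recipe alongside the new one to confirm the direction. The lowest adequate concentration and long-term stability remain unknown. This concern need not extend to enzyme-free barriers or to enzyme crosslinked on afterward.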